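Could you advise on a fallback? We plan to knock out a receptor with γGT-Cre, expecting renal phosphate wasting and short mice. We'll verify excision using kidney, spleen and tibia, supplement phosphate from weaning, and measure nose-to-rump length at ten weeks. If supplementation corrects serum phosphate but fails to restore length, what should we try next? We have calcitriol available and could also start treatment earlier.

Before changing treatment, notice that both options assume the driver acts only where intended, on the strength of a short tissue list. Selectivity often fails beyond the ground on which it was checked, and the extra target's contribution then passes for the intended one's. A dye that marks four-stranded RNA in human cells, for example, draws much of its signal from DNA in malaria parasites.

Here the extra target could be the backbone. If it formed badly before birth, correcting phosphate would leave the mice short, and you might spend months seeking a second renal defect.

γGT-Cre can recombine in spine when a long bone shows nothing. Local deletion probably causes vertebral malformations, although this rests on one floxed gene. Your next step should be separate PCR of lumbosacral spine from several mice, including any deformed ones. Radiograph for wedging and fusion, score newborn tails, and measure tibias independently of body length. If the spine is positive, repeat with an independent or adult-induced proximal tubule driver. Defects that vanish despite comparable renal dysfunction would suggest an extrarenal or developmental origin.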